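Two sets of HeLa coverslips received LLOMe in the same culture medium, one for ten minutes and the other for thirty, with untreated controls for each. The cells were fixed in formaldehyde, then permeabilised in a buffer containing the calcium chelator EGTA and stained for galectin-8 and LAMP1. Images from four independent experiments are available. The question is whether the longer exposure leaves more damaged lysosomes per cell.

Count galectin-8-positive lysosomes and compare the exposures in the usual way. The justification follows from how a punctum forms.

Suppose a cell has N damaged lysosomes, each with probability p of recruiting detectable galectin-8. With background B, the expected count is C = pN + B. Subtracting the matched control removes background, but leaves p as a multiplier.

Trouble arises when a treatment changes p independently of damage. Recruitment can require local Ca²⁺ leakage, so loading living cells with BAPTA-AM can drive p towards zero even as N rises. Such comparisons need galectin-3, which favours extensive damage but is still recruited, with galectin-8 scored separately.

Here the only chelator arrived after fixation, when galectin-8 was already crosslinked in place. It cannot have affected recruitment, so C remains a sensitive index of damage.

For each exposure and experiment, calculate ΔC = mean C(LLOMe) − mean C(untreated), using the same segmentation settings. Then compare the thirty-minute and ten-minute values as four pairs. A consistently larger ΔC indicates more detectably damaged lysosomes.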